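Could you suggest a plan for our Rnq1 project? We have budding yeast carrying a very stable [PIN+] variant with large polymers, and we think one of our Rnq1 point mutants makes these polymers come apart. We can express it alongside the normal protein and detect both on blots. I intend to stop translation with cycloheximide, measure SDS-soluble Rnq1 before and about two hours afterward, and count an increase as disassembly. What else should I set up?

Large, stable polymers suggest slow fragmentation, so your control's soluble pool may fall once translation stops. Existing aggregates go on capturing monomer while no new protein replaces it. A mutant could release enough to cancel that entire fall and still fail your test for an increase. Compare its change with the wild-type change.

This reasoning rests on one Sup35 mutant and a kinetic model, so establish the baseline and inhibitor response for Rnq1 yourself.

1. Build wild-type/wild-type and wild-type/mutant strains with the same variant and matched total Rnq1.
2. Check that 2% SDS at 53°C lets Rnq1 monomer enter the gel while leaving polymers intact. Use boiled aliquots for total protein.
3. Run a wild-type pilot, starting around 100 minutes, to see whether and when soluble protein declines.
4. Sample at least five log-phase cultures per strain. Split each between cycloheximide alone and cycloheximide plus 3 mM guanidine hydrochloride, which inhibits Hsp104, and sample again at your chosen time.
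5. Calculate R = soluble after / soluble before for each culture and treatment.
6. Require statistical support for two differences. The mutant's R must exceed the wild-type R in cycloheximide alone, and guanidine must lower the mutant's R, restoring the decline. Wild type with guanidine shows the inhibitor's general effect.
7. Check on semi-denaturing agarose gels that polymers shrink with cycloheximide and are larger when guanidine is included.

A mutant R near 1, or even below it, can pass both tests. The restored decline matters because it shows that the soluble protein can still be captured, which argues against a mutant that simply cannot join aggregates.

Try a higher mutant-to-wild-type ratio before accepting a negative, and do not require prion loss. A positive supports enhanced resolubilization indirectly, without establishing a release rate or net clearance.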